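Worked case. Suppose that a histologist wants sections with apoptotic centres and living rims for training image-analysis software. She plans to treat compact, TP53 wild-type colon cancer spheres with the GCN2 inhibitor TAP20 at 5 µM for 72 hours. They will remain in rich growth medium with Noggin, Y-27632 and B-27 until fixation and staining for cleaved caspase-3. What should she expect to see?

Solution. The plan tries to provoke an event under conditions originally chosen to suppress it. A safeguard introduced for routine upkeep does not switch off when the experiment begins, so the intended response may be weak or missing.

The event here is cell death, and the safeguard is Y-27632, used to help cells survive dissociation. Her treated sections may therefore resemble untreated ones. She would have no training set, and might wrongly blame the antibody or the abundance of nutrients.

Compact spheres generate nutrient gradients even in rich medium, and GCN2 inhibition can kill their cores within three days, apparently provided that TP53 is functional. Y-27632 can abolish this response. Because support is limited and reports are mixed, she needs a pilot before embedding a whole batch.

She should wash three-day-old spheres and give vehicle or TAP20, each with and without Y-27632, checking that withdrawal itself preserves health and compaction. If neither drug arm responds, she should verify that TAP20 prevents starvation from inducing ATF4. If drug-induced core staining appears only without Y-27632, she should prepare her batch that way.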